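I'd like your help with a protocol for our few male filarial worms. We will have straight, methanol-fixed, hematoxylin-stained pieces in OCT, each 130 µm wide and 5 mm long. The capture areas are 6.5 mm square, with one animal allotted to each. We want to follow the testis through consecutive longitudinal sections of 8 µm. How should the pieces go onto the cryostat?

Fitting the array is the common worry, but 5 mm sits comfortably within your square.

The tight tolerance is in depth. A long, narrow body acts like a lever, turning a slight angle into a large displacement at its tip. If you level only its surroundings, that displacement stays.

With the OCT block perfectly true, a male frozen at 1° would still give only five of a possible 16 full-length sections, and at 1.5° none. You would spend a scarce animal on disconnected stretches of testis.

Give the worm a new footing, because the mold floor is no guarantee of its angle. Freeze OCT on the chuck and shave it to a complete flat face. From then on, preserve the head angle and the chuck's marked rotation. Dig out the piece in the cold, clean off the old medium, and rest its full length on that face. Freeze it immediately under a little chilled OCT, reseat, equilibrate and collect from the first tissue. RNA seems to tolerate this, though the evidence is slim, so first compare integrity with and without re-embedding, pooling two or three spare pieces per extraction.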